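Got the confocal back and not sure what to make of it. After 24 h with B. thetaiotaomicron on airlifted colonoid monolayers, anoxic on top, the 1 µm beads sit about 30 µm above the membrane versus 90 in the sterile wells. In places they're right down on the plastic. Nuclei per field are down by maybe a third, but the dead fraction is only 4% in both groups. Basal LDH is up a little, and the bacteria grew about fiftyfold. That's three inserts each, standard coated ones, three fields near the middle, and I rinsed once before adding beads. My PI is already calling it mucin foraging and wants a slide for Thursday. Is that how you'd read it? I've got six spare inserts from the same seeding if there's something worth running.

I'd read it as epithelial loss first, with mucin foraging possible but unproven. Beads on the plastic mean that cells are missing there, and you have a third fewer nuclei and higher LDH. The 4% dead fraction isn't reassuring, because it only counts cells that stayed attached through the rinse. Your heights also include the cells themselves, so 30 µm could be almost bare epithelium.

I'd suspect the inserts first, if they're Matrigel-coated 0.4 µm polyester. With an anoxic top, airlifted sheets on these can shed cells within a day of meeting even harmless bacteria. Fiftyfold bacterial growth could add injury, with acid accumulating in very little surface liquid. Fewer cells would then make less mucus. Next is loosened mucus and cells coming away in the rinse. True degradation is plausible for B. theta, and could be happening alongside any of these.

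Start by reslicing your existing stacks and measuring from the cell surface to the beads, only over intact epithelium. Treat each insert as one replicate. If the gap is still smaller over normally packed cells, you have a better case for a mucus effect.

I'd split the six spares into two sterile, two at the original dose and two at a hundredth of it, all anoxic on top. Image at about 8 hours, aiming to get ahead of the cell loss, and add beads and a live cell stain without rinsing. Tile from center to edge, since mucus can be thinner centrally, then rinse and reimage to see what that removes. Spot the apical fluid on pH paper, plate it for counts, and check the rinse for shed cells.

Thinner mucus over an intact sheet would support degradation. Acidity and gaps only at the higher dose would point to overgrowth, calling for fewer bacteria or more buffering. If nothing has changed by 8 hours, try 16 next time. Demonstrating foraging itself would take evidence such as mucin glycan loss or a mutant that cannot use those glycans.

For the next seeding, try 8 µm polyester with a thin, anchored, dried collagen I film beneath the Matrigel, which can keep the sheet intact for a day or two of coculture. You need the film, because cells won't reach confluence over large pores alone. It may not suit every donor or strain, so run it beside standard inserts and compare whole-membrane coverage.

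For Thursday, show a side view with the nuclei counts, titled "B. theta coculture reduces bead height and epithelial coverage," and list foraging as the hypothesis you're testing.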